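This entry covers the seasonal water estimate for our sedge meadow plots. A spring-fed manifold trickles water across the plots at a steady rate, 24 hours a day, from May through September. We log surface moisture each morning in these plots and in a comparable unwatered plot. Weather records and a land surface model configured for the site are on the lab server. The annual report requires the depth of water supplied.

1. Apply candidate amounts at a constant rate, because that is how the manifold delivers them. Timing causes trouble when pulsed watering is modeled as continuous: the simulated soil can run drier, inflating totals by something like half. Our supply has no pulses, so no schedule correction is needed.
2. Compare the model with the unwatered plot, since an offset of 0.01 cm³/cm³ can change the result by 20% or more.
3. Draw about 100 amounts, balanced around the expected value, per 16–24 day window. A top-heavy range biases estimates upward, and very short windows mostly reflect initial moisture.
4. Score runs with exp(−Σ(observed − simulated)²/(2σ²)), where σ is the standard deviation of reading error, so that closer fits count more. Normalize, average the water inputs with these weights, deduct rain, and resample states for the next window.
5. Recover a known synthetic total before reporting, because good correlation can conceal seasonal bias.

Evidence from other groups on the timing effect is mixed. If a timer is ever installed, test it here by simulating equal water under both schedules.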